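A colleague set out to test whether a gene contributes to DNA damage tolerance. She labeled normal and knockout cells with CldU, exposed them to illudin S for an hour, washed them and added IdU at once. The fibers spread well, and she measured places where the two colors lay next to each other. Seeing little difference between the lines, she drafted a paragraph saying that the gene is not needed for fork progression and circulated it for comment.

The conclusion is premature, because a truly deficient line can look just like this at washout. Illudin S becomes reactive only after reduction, and its impact on forks takes hours to unfold. Scoring more of these fibers will not correct the timing.

The repeat should retain the initial CldU pulse (25 µM, 30 minutes), the wash and the treatment (50 ng/ml, one hour). After washout, the cells should spend about three hours free of both drug and analog before receiving IdU (250 µM, 30 minutes).

She should also stop selecting adjacent colors, since proximity after so long does not establish a shared fork. The appropriate summary is each sample's median IdU length divided by its median CldU length. Losing continuity is a small price for seeing the defect.

Both genotypes need time-matched vehicle samples, with ratios close to one. A PCNA-K164R line would demonstrate that the drug is active, which normal cells may not reveal. Because three hours has not been widely validated, she should compare that control with normal cells at zero, one and three hours, and use the briefest delay giving clear separation.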